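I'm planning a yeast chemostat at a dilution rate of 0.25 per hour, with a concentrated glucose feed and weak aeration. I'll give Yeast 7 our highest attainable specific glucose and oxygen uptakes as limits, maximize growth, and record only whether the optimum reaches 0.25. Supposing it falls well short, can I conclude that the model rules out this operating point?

People often worry that many flux patterns share one optimum, but you use only the growth value, which is the same for all of them.

Plenty of glucose with little oxygen is also where a solver can profit from faulty reactions. Yeast 7 overpredicts there through a loop involving mitochondrial aspartate transport, r_1117, and your solution may well use it. To mislead you, however, it would have to lift an unreachable target into apparent reach. Closing a reaction only removes options, so it can never raise the maximum. An optimum already below 0.25 would stay below it.

So yes, that result rules the point out within the model's assumptions. Run it as planned, with no loop tracing, and if it falls short, plan a lower dilution rate.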